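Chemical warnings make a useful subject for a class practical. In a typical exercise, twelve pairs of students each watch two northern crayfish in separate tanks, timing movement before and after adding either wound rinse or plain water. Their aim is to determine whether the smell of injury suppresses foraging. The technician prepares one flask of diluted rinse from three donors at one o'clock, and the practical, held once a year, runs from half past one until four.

Fresh rinse is the right choice for this exercise. Frozen aliquots earn their place in experiments spanning many days, where killing a donor for each session multiplies animal use and makes donor effects inseparable from day effects. This class shares one flask and finishes three hours after preparation, inside the working limit of about 3.5 hours. The technician should simply dispense 20 mL per 10 L of tank water and discard the surplus. Since findings are not uniform across laboratories, students should confirm that rinse reduces movement more than water does.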